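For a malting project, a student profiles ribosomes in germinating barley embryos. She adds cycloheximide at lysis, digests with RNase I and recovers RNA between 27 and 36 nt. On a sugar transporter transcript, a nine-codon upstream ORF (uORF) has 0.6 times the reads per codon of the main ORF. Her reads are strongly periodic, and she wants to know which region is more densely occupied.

**1. Why does 0.6 not settle the matter?**

Her gel excluded the 21–25 nt footprints attributed to ribosomes with empty A-sites, which cycloheximide does not eliminate. They can be overrepresented near start codons and, on one lab's evidence, at stops and in leaders. A nine-codon uORF therefore probably loses proportionally more signal. Good periodicity describes only the reads she kept.

**2. What should she measure and calculate?**

She should recover 20–38 nt, define short and long classes from read ends at stop codons, and confirm that both are periodic. She then multiplies the long-only ratio by the main ORF's long-read fraction divided by the uORF's. Supposing those fractions were 0.6 and 0.3, the ratio would become 1.2, reversing her conclusion. With 0.9 and 0.85, it would barely move, to 0.64.

**3. Could she borrow another group's correction?**

No, because the short-read share varies among labs, reports of enrichment are mixed, and the uORF bias has not been directly tested. Until she checks her own barley, she should report 0.6 with its size window as a probable, perhaps slight, underestimate.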